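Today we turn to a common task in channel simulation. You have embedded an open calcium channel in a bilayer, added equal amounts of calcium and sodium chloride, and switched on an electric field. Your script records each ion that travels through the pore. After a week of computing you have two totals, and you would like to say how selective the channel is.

Those totals come from a contest in the filter. Two calcium ions sit there until a third knocks one through. Sodium conducts well alone, but now it must squeeze past them.

Crossings are rare, so you will want to raise the voltage. Unfortunately, a preference of tens to one at 100 mV can disappear at 200 mV. The extra energy may loosen the block or ease bypass. We don't yet know which, and the evidence covers few models.

So first calculate your effective voltage: charge-scaling factor times input field times box height. Keep it at about 100 mV or less, and compare ratios only where it matches. Expect just a few calcium crossings per microsecond, and budget tens of microseconds across replicates. Report any higher-voltage series separately.

At each voltage, compare sodium conductance and filter occupancy with and without calcium. An intact block can suppress sodium several hundredfold. A straight single-salt current–voltage line cannot test that. Finally, give a confidence interval, because your ratio may rest on a handful of sodium crossings.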